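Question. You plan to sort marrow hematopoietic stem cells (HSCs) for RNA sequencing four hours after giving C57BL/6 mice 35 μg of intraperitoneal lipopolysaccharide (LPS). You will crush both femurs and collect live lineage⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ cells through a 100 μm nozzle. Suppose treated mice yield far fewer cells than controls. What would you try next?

Model answer. The sort recognises cells by a protein that must stay on display during stress. Disturbed cells often withdraw such proteins and so escape collection. Similarly, receptor-binding probes can miss impaired T cells in tumors, probably because their receptors are too sparse or bind too weakly.

Here the vulnerable requirement is CD201. The poor yield would mimic depletion, and pooling more mice would still discard responding cells.

CD201 falls markedly within four hours of LPS, whereas conventionally gated HSC numbers hold steady, on limited evidence, under these conditions. I would therefore sort both groups as live, single, lineage⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells and record CD201 separately. A bead-counted aliquot should show fewer CD201⁺ cells, more CD201⁻ cells and an unchanged total.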